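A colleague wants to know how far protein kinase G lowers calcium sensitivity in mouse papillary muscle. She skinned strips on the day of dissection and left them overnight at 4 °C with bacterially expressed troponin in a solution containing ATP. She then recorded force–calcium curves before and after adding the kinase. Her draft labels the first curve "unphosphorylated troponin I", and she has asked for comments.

That label needs checking. The troponin went in without phosphate, but fresh skinned muscle probably retains kinases that phosphorylate it overnight, even in the cold without added cAMP. Counting leftover native protein, troponin I can approach one phosphate per molecule. One phosphate can already lower calcium sensitivity, so her comparison may understate the kinase's effect.

She should repeat the experiment with dephosphorylation after exchange, since earlier treatment leaves all night for phosphate to return. Each mounted strip needs three washes in ATP-free rigor buffer, then three in EGTA-free rigor buffer with 1 mM MnCl₂. She should incubate it in the latter with 3,000 units/mL lambda phosphatase for one hour at room temperature, give three ten-minute washes in relaxing solution, set sarcomere length and record promptly.

The evidence is limited and comes from rat, so she should confirm a level below 0.1 mol Pi/mol by Phos-tag blot. Because the phosphatase also strips other myofilament proteins, each strip needs its own treated baseline, and the response may involve several targets.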